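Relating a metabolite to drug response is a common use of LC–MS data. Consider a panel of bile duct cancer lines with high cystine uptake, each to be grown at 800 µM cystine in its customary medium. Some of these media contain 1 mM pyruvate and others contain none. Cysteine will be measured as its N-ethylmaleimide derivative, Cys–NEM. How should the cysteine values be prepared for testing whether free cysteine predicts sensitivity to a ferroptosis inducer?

First make the values comparable by matching pyruvate across the panel, for both the metabolite and drug assays. In such cells, pyruvate binds cysteine as 2MTDC, an adduct depleted by NEM extraction. Cys–NEM represents chemically available cysteine, so lines with equal readings may differ in free cysteine and distort the correlation.

Where the media cannot change, extract parallel wells. Use NEM solvent for Cys–NEM and 500 µL of plain 80% methanol per well for 2MTDC and triose phosphates.

Since the hypothesis concerns free cysteine, also size the bound pool in the most different pyruvate conditions. Run a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. Use it to express the 2MTDC lost with NEM as a share of Cys–NEM.

Do not substitute the irreversible triose phosphate conjugates 1DC and 3GC as predictors. They are not validated measures of free cysteine, and offer support only when triose phosphates and export hold steady.

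If the share is small, correlate sensitivity with Cys–NEM under the name of available cysteine. If it is substantial and varies, report 2MTDC separately and make no free cysteine claim from Cys–NEM alone.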